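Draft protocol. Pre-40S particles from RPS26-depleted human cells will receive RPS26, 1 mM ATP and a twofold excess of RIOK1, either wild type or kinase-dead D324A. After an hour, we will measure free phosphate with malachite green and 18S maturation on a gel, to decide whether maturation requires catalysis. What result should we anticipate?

Comments. The design equates one changed residue with no chemistry, yet crippled molecules can accomplish a lot when there are many of them. Dephosphorylated cDNA ends, supposedly unable to take sequencing adapters, probably carry enough along to clog nanopores.

Here there is a mutant enzyme for every particle. Expect maturation with little phosphate, inviting the claim that catalysis is unnecessary.

However, D324A appears to split ATP and trap ADP and a phospho-aspartate, which malachite green would not report as released product. Please amend the protocol.

1. Add buffer and 1 mM non-hydrolysable AMP-PNP reactions for both proteins.
2. Measure single turnover with alpha-labelled ATP, denaturing to include bound ADP.
3. Unless AMP-PNP stimulates maturation, claim only that repeated turnover appears unnecessary.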